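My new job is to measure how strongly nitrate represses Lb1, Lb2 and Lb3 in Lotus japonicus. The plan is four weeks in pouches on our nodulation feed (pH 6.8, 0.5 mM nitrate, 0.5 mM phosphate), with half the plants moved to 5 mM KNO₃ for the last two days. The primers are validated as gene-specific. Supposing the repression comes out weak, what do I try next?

Cross-amplification between these similar genes is the obvious suspect, but the primer validation covers it. What bothers me more is that both groups get some of the thing I'm testing. If a baseline is already partway through a response, adding the stimulus reveals only the remainder. AlphaFold 3 has a similar trap: a receptor modelled without its partner can get its own tail lodged in the partner's cavity, which probably makes it look partly activated already.

My stand-in stimulus would be the feed's nitrate, and I'd wrongly call these genes insensitive. Although 0.5 mM allows nodulation, two days of it removes roughly 35–60% of their transcripts. Four weeks of it is untested, so that remains a suspicion.

Before raising the dose, then, I'll grow a batch nitrogen-free from inoculation. For the final two days, groups will get 0, 0.5 or 5 mM KNO₃, or 5 mM KCl. I'll keep one extra group on the old feed throughout, harvest everything together, and express each gene against the zero-nitrate plants.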